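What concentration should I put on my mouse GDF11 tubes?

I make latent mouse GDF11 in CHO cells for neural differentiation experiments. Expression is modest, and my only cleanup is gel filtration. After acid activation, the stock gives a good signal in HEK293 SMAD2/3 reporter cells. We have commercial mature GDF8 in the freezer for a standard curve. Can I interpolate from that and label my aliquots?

First, rerun the activated stock with and without 100 nM GASP1, which selectively blocks GDF11 and GDF8. Acid may also awaken host material, plausibly latent TGFβ, and interpolation would count that as GDF11. Neither a quiet untreated sample nor a smooth titration excludes this.

Get mature GDF11 for your curve, because it can be roughly six times as potent as GDF8 in these cells. Verify that GASP1 silences a comparable dose. Turn non-saturating readings into concentrations, subtract the blocked value from the unblocked value, and multiply by the dilution. Label the tubes in GASP1-sensitive GDF11 equivalents.

Evidence for this background is thin and may not carry over to CHO cells, so test identically purified and concentrated empty-vector medium. Give it, your stock and plain buffer an hour at pH 2.5, then neutralize. The mock should resemble your blocked stock, spiked standard should be recovered from it, and dilutions should agree. If background dominates, purify further.

Finally, skip acid and confirm GASP1-sensitive activation on reporters expressing the protease TLL2, alongside mock and cells lacking TLL2.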